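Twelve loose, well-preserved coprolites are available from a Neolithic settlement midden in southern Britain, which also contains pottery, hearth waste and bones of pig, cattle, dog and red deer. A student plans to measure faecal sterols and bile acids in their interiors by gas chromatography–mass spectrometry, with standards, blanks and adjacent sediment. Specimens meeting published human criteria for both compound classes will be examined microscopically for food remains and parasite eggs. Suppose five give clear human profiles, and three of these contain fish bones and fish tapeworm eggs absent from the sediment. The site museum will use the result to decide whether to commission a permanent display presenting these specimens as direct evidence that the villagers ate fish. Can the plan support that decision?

Contamination from the midden is reasonably covered by your interior samples, blanks and sediment comparison. The chemistry should also separate most of the candidate producers, since cattle and deer leave stanols dominated by plant derivatives, and pigs have distinctive bile acids.

That leaves dogs. A dog converts little cholesterol to coprostanol, so its faeces would ordinarily fail a human sterol test. But settlement dogs can eat human faeces, which carry milligrams of coprostanol per dry gram, and that compound is poorly absorbed. Even diluted tenfold, it would remain at hundreds of micrograms per gram. Because the dog adds few stanols of its own, a modest intake could dominate the diagnostic stanol ratios. Extra cholesterol might give it away, but not reliably after a large intake or millennia of decay. Bile acids do not close the gap, because dogs and humans both excrete deoxycholic and lithocholic acids, and swallowed faeces would push the proportions towards human values.

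Could microscopy settle it? Dogs scavenge fish and are good hosts for fish tapeworm, so a dog eating both fish waste and human faeces could produce everything you describe. The clean sediment shows that the bones and eggs belong to the coprolites, without showing who ate the fish. Nor does finding three help much, since dogs sharing a midden would share habits. Their droppings may also be heavily overrepresented, because digested bone supplies calcium phosphate that favours preservation. With loose specimens and dogs known at the site, this is a serious alternative.

The specimens may be human, but the plan as it stands cannot support calling them direct evidence that villagers ate fish. Reserve clean interior material and have the three tested for authenticated ancient host DNA, comparing dog and human contributions, since a dog's dropping could contain both. The museum should commission that display only if the results support a human producer. If they indicate dog, or too little DNA survives, the claim should stop at fish having been eaten by someone or some animal at the settlement.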